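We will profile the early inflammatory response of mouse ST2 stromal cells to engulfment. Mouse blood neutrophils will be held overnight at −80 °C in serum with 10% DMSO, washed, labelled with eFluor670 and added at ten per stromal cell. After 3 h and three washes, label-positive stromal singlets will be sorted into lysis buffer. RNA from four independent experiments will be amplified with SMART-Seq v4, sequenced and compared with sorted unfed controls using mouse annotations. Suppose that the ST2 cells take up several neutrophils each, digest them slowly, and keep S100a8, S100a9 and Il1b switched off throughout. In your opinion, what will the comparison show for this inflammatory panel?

The panel will very probably appear upregulated in the fed cells, with large fold changes for S100a8 and S100a9 and a less certain rise in Il1b, even though the ST2 cells never express these genes.

The reads will come from the neutrophils. Sorting label-positive cells selects those carrying neutrophil material, and lysis releases that cargo along with the stromal RNA. Both are mouse, so the annotations cannot separate them.

Could the contribution be too small to matter? A neutrophil holds far less RNA than a stromal cell, and freezing and thawing will cause some loss. However, each cell contains several neutrophils, digestion is slow, and only three hours have passed. S100a8 and S100a9 are also among the most abundant neutrophil transcripts. As a rough illustration, if cargo supplied 1% of the library and these genes made up 1% of that, they would reach 100 counts per million, against almost zero in unfed controls. Four experiments would simply reproduce the carry-over, and washing cannot remove internal material.

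I would change the design so that reads can be assigned to their source, using human neutrophils with a combined reference, or a genetically divergent mouse strain with allele-specific analysis. Sequencing the thawed neutrophils alone and checking markers such as Csf3r and Cxcr2 would help flag affected genes. As planned, a rise in this panel cannot be reported as a stromal inflammatory response.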